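Dear colleague,

Bafilomycin is supposed to reveal where a vanishing protein goes, by halting digestion so that it piles up in lysosomes. Yet after prolonged treatment, a Golgi protein can pile up in the Golgi, probably because the same proton pump is needed for its exit. Isolating lysosomes from untreated cells exposes the delivery that the drug concealed.

A tool aimed at common equipment can disturb more steps than its user intends. Now to your proposal.

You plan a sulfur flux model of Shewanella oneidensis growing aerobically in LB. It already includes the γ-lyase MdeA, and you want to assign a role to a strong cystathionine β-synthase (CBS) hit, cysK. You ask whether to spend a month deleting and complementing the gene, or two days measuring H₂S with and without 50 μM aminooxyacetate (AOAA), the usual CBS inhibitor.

Your common equipment is pyridoxal phosphate. AOAA attacks this cofactor, which serves both true CBS and cysteine synthases such as CysK. As with the Golgi, the unintended casualty can reverse your reading: CysK consumes sulfide, while MdeA keeps supplying it. You would enter a negative rate for a producer, or dismiss the gene and leave a drain out of your model.

Spend the month. Like the untreated lysosomes, the mutant gives you evidence that doesn't depend on the drug, though you obtain it by genetics. Expect cysK deletion to raise H₂S even in LB, and complementation to reverse that. AOAA at 50 μM raises it too, most likely by blocking the same consumption. Measure the rise with methylene blue, normalized to cell density, and check whether AOAA adds little in the mutant, as it should if CysK is its target. Then enter CysK as a reaction that consumes sulfide and O-acetylserine.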